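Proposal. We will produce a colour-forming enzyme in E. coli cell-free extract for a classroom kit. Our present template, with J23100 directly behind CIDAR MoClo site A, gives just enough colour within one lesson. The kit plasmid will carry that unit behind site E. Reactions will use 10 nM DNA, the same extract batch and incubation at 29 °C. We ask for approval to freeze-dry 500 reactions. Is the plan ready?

Review. The kit transplants a closely trimmed recognition sequence without the bases next to it. Enzymes often grip DNA outside the motif they recognise, so a change that looks like mere packaging can affect how well they work.

In living E. coli, exchanging the four-base A scar for E weakens J23100 about 12.5-fold, probably because RNA polymerase contacts DNA upstream of the -35 box. Your extract uses that same polymerase. I therefore suspect a loss, though the figure for cells may not hold in a tube. With so little colour to spare, the whole batch could look blank, and freeze-drying would probably get the blame.

Please hold production, since a scar change capable of a tenfold shift needs testing first. Run both templates at 10 nM in the same extract, and compare colour at the end of a lesson. If E is adequate, proceed. If it is not, the easiest repair is to retain A. Should E be essential, do not count on a spacer designed to be inert, because these are unreliable even in cells. Insert 36 random bases between scar E and the promoter, and screen about two 96-well plates of clones against the original template. Sequence the matches and confirm them in extract, where the final plasmid should give the original colour on time.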